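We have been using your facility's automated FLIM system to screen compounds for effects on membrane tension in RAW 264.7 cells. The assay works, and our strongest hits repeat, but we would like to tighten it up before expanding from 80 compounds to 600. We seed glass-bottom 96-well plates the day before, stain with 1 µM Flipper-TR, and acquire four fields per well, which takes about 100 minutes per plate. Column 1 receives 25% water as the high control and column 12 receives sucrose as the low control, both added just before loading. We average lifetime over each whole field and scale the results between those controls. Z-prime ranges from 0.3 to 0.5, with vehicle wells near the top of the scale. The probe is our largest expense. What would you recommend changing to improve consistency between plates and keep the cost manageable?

I'd change the controls and their timing first. Vehicle reading near the top suggests that 25% water barely raises lifetime, probably because RAW cells can unfold spare membrane with little rise in tension and regulate their volume quickly. Your two controls may also be read up to 100 minutes apart. The response to swelling varies with cells and conditions, so check it on one pilot plate. Follow vehicle, sucrose and 25%, 50% and 65% water over the full run, then choose a dose and read time that give a repeatable shift in intact cells. If none does, drop water as the high control, even if the cells visibly swell.

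Scatter vehicle and control wells across the plate, and report hits as lifetime differences from vehicle wells read at a similar time. Add osmotic controls at a fixed interval before imaging. If you can't dispense mid-run, read them first and use them only for quality control. Calculate Z-prime between vehicle and the control that moves in your hits' direction.

Also replace whole-field averages with a plasma membrane mask, since macrophages internalize the probe and internal membranes pull the lifetime down. You can test this on your existing images, and check whether two fields rank hits as well as four, which would nearly halve the run.

For cost, half-area or 384-well plates should cut probe use by at least half. Try 0.5 µM in serum-free imaging medium too, provided photon counts hold up. Carry two confirmed hits on every plate to track consistency.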